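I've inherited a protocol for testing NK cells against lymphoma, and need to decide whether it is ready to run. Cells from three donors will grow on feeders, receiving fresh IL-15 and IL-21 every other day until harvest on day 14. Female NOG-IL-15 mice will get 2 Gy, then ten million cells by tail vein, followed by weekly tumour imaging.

The protocol specifies how many cells go in, but takes their condition for granted. A physiological state can outlast whatever produced it, so dose alone won't tell me the effect. Yeast are a reminder: the same amount of the inhibitor azide slows their internal particles far less if they have first been washed without sugar, for reasons still unknown.

My cells would go from continuous stimulation into heavily irradiated animals. Activated NK cells can make such mice lose weight within 48 hours, probably by releasing interferon-gamma. Because severity depends on the donor, I could lose most of one group before the first image.

So it needs changing. A final two to four days without cytokines can prevent the reaction and still leave cells that engraft and work. I'll grow a surplus, wash on day 12 and reseed without either cytokine. Even 1.5 Gy is hard on this strain, so I'll start at 0.9 Gy on culture day 10. Since not every laboratory sees the same thing, I'll pilot all three donors alongside irradiation-only mice, and look for steady daily weights before committing the tumour cohort.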